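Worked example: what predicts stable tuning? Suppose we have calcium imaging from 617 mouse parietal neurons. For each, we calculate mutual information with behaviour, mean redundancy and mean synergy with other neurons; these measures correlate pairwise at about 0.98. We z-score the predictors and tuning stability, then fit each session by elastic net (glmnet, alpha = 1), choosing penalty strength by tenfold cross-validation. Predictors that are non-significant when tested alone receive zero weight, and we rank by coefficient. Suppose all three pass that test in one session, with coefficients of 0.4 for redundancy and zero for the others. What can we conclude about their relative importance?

In glmnet, alpha sets the mixture of two penalties. The ridge penalty encourages correlated predictors to share weight, while the lasso penalty charges for the sum of the absolute coefficients and can set some to exactly zero. With alpha = 1 there is no ridge component, so this fit is a pure lasso.

Predictors correlated at 0.98 are nearly copies of one another. Giving one a coefficient of 0.4 produces almost the same predictions as giving each about 0.13, and incurs the same penalty. The lasso first admits whichever has the slightly higher sample correlation with stability. Once that predictor is in, the others have little left to explain and often stay at zero.

Could 617 neurons be enough to make the winner meaningful? Only about 4% of one predictor's variance is unshared with either other predictor taken singly. In an ordinary regression, this would inflate coefficient standard errors at least fivefold. Even with all 617 neurons in the session, they would be roughly 0.2, half the size of the whole effect. Sampling noise, or one measure being estimated a little more precisely, could decide the winner. Cross-validation does not settle this, because it selects for prediction, which is nearly the same whichever measure is kept. The separate significance tests do not help either, since all three pass on their shared signal.

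We can conclude that what these measures have in common predicts stability, but this fit cannot rank their importance. The zeros do not show that mutual information and synergy are irrelevant, and the 0.4 cannot be credited specifically to redundancy.

To look for a distinct contribution, we should examine how often each predictor is selected across resamples and mice, and test whether redundancy improves held-out prediction beyond the other two. Unless it does so consistently, we should report a single shared association.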